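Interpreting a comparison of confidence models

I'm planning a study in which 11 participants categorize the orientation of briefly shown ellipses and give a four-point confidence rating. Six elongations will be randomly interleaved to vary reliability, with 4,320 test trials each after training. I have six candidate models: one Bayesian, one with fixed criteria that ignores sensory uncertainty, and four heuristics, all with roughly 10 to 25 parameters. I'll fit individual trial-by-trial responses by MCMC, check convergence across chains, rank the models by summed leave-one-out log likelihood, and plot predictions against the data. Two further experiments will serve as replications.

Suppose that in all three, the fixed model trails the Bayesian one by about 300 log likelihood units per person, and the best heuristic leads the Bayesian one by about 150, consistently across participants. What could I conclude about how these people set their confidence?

You could conclude that these people take sensory uncertainty into account when reporting confidence, but that a heuristic rule describes how they do so better than your Bayesian model does.

The fixed model's large deficit indicates that confidence criteria shift with reliability, and because elongations are interleaved, they must shift from trial to trial. The heuristic's lead indicates that these shifts depart systematically from the Bayesian prediction.

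Could a metric that penalizes flexibility more heavily reverse the ranking? The gaps are too large. Your models differ by at most about 15 parameters. AIC charges one log likelihood unit per parameter, and BIC about 4.2 with 4,320 trials, so even BIC's largest differential penalty is roughly 63 units. That is well short of 150, and leave-one-out already accounts for overfitting. Consistency across participants and three experiments makes chance implausible too.

The conclusion applies to the models tested, so the winning heuristic is your best available description, without necessarily being the brain's algorithm. Your prediction plots will show where the Bayesian model misses.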